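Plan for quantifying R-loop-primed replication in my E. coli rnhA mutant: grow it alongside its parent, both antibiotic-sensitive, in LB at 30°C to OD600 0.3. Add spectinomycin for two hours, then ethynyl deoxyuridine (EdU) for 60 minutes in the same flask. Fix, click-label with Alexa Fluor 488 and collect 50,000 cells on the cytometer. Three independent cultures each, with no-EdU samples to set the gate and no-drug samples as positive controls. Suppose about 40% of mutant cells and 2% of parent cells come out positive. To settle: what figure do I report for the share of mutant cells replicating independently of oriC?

The assay rests on new initiation at oriC needing protein synthesis, while R-loop-primed initiation can continue without it. Spectinomycin blocks translation in both sensitive strains and leaves transcription running, and keeping it in the flask maintains that block throughout labelling.

The main thing to weigh is whether leftover oriC forks could still be incorporating EdU after two hours. A round of replication takes roughly 60 to 80 minutes at 30°C, so even forks launched just after drug addition should have finished. Your parent tests this directly. If run-out were broadly incomplete, or the drug ineffective, many parent cells would be positive, whereas only 2% are.

The parent is not a perfect match, because persistent R-loops could delay forks or provoke repair synthesis in the mutant. To explain your result, though, oriC forks would have to take around twice their usual time in over a third of mutant cells, or repair would have to produce comparable fluorescence. Short repair patches incorporate little label, and such widespread delay is much less likely than the stable DNA replication characteristic of rnhA mutants. A small contribution is possible, but it should not change the reading. Your no-drug samples will also show whether the two strains take up and display the label comparably.

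Report about 38% of mutant cells above the parental background, giving the raw values of 40% and 2% alongside it. Calculate the difference for each pair of cultures and report the mean and spread. Describe it as the share of cells with detectable oriC-independent replication during a 60-minute EdU pulse after two hours in spectinomycin.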